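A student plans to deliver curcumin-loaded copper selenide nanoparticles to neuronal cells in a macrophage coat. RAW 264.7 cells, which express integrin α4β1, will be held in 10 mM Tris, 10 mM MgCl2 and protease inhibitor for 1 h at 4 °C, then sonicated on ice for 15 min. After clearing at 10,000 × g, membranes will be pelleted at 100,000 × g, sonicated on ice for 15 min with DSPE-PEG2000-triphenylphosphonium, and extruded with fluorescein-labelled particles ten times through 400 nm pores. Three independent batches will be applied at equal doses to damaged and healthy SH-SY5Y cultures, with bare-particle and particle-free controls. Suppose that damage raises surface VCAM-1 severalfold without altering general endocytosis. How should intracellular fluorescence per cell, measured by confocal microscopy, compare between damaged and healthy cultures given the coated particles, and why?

I start with where membrane coating comes from. It was developed largely with red cells, which supply almost pure plasma membrane, and it relies on the useful proteins staying embedded, folded and facing outward. Macrophages have nuclei and organelles, so this sonicated preparation will also contain internal membranes, and some of the coat may be inverted. That dilutes the usable α4β1, but binding needs only a modest number of exposed copies per particle, so I expect weaker targeting than an ideal coat would give.

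Could sonication and extrusion destroy the integrin? Thirty minutes of sonication is substantial, and overheating could denature some of it. However, both subunits span the bilayer and travel with the fragments, and 400 nm pores are enormous beside the protein. Ice and protease inhibitor limit damage, while magnesium supports the ligand-binding site. Most of the activity would have to be lost to erase the difference, which seems unlikely with proper cooling.

I also wonder whether the PEG-linked triphenylphosphonium could hide the integrin or swamp it with charge-driven uptake. PEG2000 extends only a few nanometres, whereas an extended integrin reaches roughly 20 nm. The cation should add uptake in both cultures, but with general endocytosis unchanged, that mainly shrinks the ratio between them.

I therefore expect higher intracellular fluorescence per cell in the damaged cultures. Their extra VCAM-1 binds α4β1 on the coat, holding more particles at the surface for internalisation. The increase will probably be smaller than the severalfold rise in VCAM-1, because both cultures share nonspecific uptake. Bare particles should give similar signals in the two cultures after subtracting each one's particle-free background, and blocking α4 or VCAM-1 should narrow the gap seen with coated particles.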